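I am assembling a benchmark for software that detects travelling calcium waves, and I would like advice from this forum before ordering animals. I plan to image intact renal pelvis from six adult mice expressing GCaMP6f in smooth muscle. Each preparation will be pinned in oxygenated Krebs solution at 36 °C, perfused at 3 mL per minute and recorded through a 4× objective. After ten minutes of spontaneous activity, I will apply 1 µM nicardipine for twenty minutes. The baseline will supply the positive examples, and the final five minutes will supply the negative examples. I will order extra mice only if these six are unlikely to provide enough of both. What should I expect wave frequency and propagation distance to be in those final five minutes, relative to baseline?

Will nicardipine reach the muscle? I think so. The wall is thin, and fifteen minutes at 3 mL per minute supplies 15 × 3 = 45 mL before scoring begins, ample for a small bath. At 1 µM, I expect substantial L-type channel block.

Does that stop the rhythm? Probably not. Pacemaking near the pelvis-kidney junction draws on calcium release from stores, calcium-activated chloride channels and T-type channels, which should largely remain available.

Could the rhythm continue without travelling? That is the strongest case for usable negatives, since ureteric action potentials depend heavily on L-type current. But can I assume the pelvis behaves like the ureter? Its gap junctions remain open, and T-type and chloride currents could carry depolarisation from cell to cell. Dihydropyridines also block less effectively at negative membrane potentials. Failure seems likeliest distally, which would shorten waves without removing them.

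Would surviving waves be visible at 4×? They may be dimmer, but GCaMP6f reports calcium from any source, including T-type entry and store release. Weaker contraction therefore need not mean a blank recording. Faint waves would be especially troublesome, because labelling them negative would penalise the best detectors.

Would extra mice help? They would mostly reproduce the same problem. Six give 6 × 10 = 60 minutes of baseline, but the 6 × 5 = 30 drug minutes may contain few wave-free stretches beyond the pauses between events.

So what do I expect? I expect travelling waves to persist, with frequency near baseline or modestly reduced, and propagation distance preserved or partly shortened, varying between preparations. I am moderately confident of persistence and less sure of the magnitudes. I would order only six, label clips by inspection rather than by treatment, and finish each recording in calcium-free Krebs with EGTA, taking negatives once waves have visibly stopped.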